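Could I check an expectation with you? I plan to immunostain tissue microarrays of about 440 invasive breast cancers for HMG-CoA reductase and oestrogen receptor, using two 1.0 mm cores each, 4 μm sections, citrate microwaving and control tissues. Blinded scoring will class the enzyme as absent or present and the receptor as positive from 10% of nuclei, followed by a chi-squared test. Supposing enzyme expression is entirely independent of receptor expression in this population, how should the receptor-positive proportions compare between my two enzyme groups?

The detail that catches my eye is the 10% cut-off, because it turns a graded receptor measurement into two categories. A tumour with 15% stained nuclei counts the same as one with 95%, so I would ask whether that could distort your comparison.

Could it create an association? If receptor expression is entirely independent of the enzyme, then the whole distribution of receptor staining is the same in enzyme-absent and enzyme-present tumours. Wherever you draw the line, the same expected fraction lies above it. Moving it to 1% would raise the positive proportion in both groups together. For the threshold to manufacture a difference, it would have to be applied differently according to enzyme status, and you have a fixed rule with blinded scoring.

Could it hide one? In general it could, for instance if the enzyme tracked the difference between moderately and strongly positive tumours. But under your supposition there is no association to hide, so the cut-off does not change the expectation.

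The receptor-positive proportions should therefore be about equal, each close to the proportion in the whole series. As a rough illustration, if 80% of your tumours are positive, you would expect about 80% in both enzyme groups, even if one group is much larger. With 220 tumours in each, the standard error of the difference would be around four percentage points, so a gap of a few points would be ordinary, and about 95% of such studies would give a gap below seven or eight points. A more uneven split would widen that range somewhat.

Your chi-squared test should usually be non-significant, with about a one-in-twenty chance of giving p below 0.05 through sampling alone.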